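Anyone testing an antiviral coating might assume that uncoated stainless steel is a neutral surface. During long wet contact, though, steel alone can greatly lower the recovery of certain viruses. An active coating then shows little advantage, and it takes an inert plastic surface to reveal why.

Fly geneticists similarly compare a protein that blocks synaptic release with a disabled copy. That copy can slightly change neuronal branching, perhaps because some activity remains, and so mask a subtle effect. Flies expressing only a reporter provide the missing baseline. Both designs rely on a "negative" control that partly imitates the treatment.

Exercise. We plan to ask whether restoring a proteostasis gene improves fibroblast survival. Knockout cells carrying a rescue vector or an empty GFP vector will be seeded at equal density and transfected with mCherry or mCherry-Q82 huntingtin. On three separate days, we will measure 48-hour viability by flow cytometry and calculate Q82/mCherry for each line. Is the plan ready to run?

Solution. Everything is measured against a single manipulated group, with nothing to show whether that group is unharmed. If it suffers too, the treatment's effect is discounted. Here mCherry takes the place of the steel and the disabled blocker, and there is no equivalent of the plastic or the reporter-only flies. Should mCherry halve survival only in the knockout, identical ratios of 0.8 would conceal overall viabilities of 0.4 and 0.8. We would miss both vulnerability and rescue.

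The plan needs more wells, because a tag can be selectively lethal to proteostasis-deficient cells that already carry a GFP vector. Whether it is in these derivatives must be measured. Add reagent without DNA and non-expanded huntingtin to each line, remembering that the latter can also be toxic. Normalise all constructs to the same line's reagent-only wells. Accept Q82/mCherry only if normalised mCherry viability is near one in both lines. Otherwise, report the reagent-normalised values side by side.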